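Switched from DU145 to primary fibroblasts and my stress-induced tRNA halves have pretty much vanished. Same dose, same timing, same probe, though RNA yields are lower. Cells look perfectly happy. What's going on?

Most likely, a dose that stresses DU145 barely troubles your fibroblasts, which fits how happy they look. I'd consider three causes, in this order.

1. The stress is too mild. Try one, two and four times your dose, harvesting at one, two and four hours. For arsenite, 250 to 1,000 µM is a reasonable range. Use early passage cells at about 70% confluence, and match the media, especially with peroxide, which pyruvate destroys.

2. The halves are below detection. They usually represent a few percent of the tRNA at most, so lower loading can erase them. Pool dishes, precipitate with glycogen and load 5 to 10 µg from both cell types.

3. The fibroblasts cleave less readily, perhaps because they have less angiogenin or more of its inhibitor, RNH1. Compare expression, and try RNH1 knockdown if stronger stress fails.

First check full-length tRNA on your existing blot, because a much weaker band points to loading. Then run the dose series beside treated DU145, with parallel wells for phospho-eIF2α or G3BP1 granules. No stress response suggests underdosing, whereas a strong response with plenty of tRNA but no halves suggests a real difference in cleavage.

If you can change stressor, 100 µM menadione for two hours can both free angiogenin and inhibit RTCB, a ligase that probably reseals cut tRNAs. This may not hold in every cell type, so pilot it beside your usual stress.

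If nothing induces them, try recombinant angiogenin at about 0.5 µg/mL for an hour to see whether you can generate and detect halves in these cells.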